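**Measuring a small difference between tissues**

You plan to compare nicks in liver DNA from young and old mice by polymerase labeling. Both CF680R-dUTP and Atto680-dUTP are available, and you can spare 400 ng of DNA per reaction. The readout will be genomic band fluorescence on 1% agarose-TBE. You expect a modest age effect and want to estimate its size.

**Possible problem:** Directly loaded reactions can show distinct bands yet understate the age effect, because shared background draws ratios toward one.

**Cause:** Dye stocks can contain fluorescent impurities that the gel leaves at or near genomic DNA. In limited experience, CF680R-dUTP consistently has them, whereas only some Atto680-dUTP batches do. What they are is unknown.

**Check:** For each batch, leave the polymerase out of a reaction containing DNA and the normal amount of dye. Run it unpurified next to your weakest liver sample, and examine the DNA position and the area just above it.

**Remedy:** Spin stopped reactions, controls included, through P30 gel-filtration columns. Verify removal in a column-treated control without polymerase. If background remains, try a different batch or dye. Scan at 700 nm, stain, and divide fluorescence by the DNA in each band to allow for losses.

**Decision:** At 400 ng, Atto680 is suitable, and you can skip the column if its unpurified control is negligible beside your weakest sample. If you choose the brighter CF680R, use the column routinely.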